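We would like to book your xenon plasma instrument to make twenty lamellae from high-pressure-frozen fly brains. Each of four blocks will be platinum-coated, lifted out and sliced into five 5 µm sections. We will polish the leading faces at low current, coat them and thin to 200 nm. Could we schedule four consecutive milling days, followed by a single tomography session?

Your schedule commits every sample to a smoothing cut that enters through an uncoated surface. Imperfections there probably extend into channels along the cut, so the protective layer added next is interrupted and thinning becomes irregular.

The surfaces in question are the section tops, which are bare after slicing. With gallium and plant roots, this can produce thickness streaks despite gentle polishing. Findings differ between labs, and for xenon and brain we can only suspect it. Still, you might discover after four days that twenty lamellae offer far less usable area than you budgeted for.

Please book a pilot day and a cryo-TEM check first. Prepare one grid your way. On another, cap the section tops with organometallic platinum, polish through the cap, and then coat the faces. The gallium starting values are about 20 seconds for the cap, 1 nA at 30 kV for polishing, and 60 seconds for the faces, all of which we will need to tune. If capping gives more continuous platinum and fewer streaks, include it on all four days.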